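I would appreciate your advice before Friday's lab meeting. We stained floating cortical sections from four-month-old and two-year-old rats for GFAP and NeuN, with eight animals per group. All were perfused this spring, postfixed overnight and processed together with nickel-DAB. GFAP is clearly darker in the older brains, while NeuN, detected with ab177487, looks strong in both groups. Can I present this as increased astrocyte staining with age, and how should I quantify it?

Dismissing the darker GFAP as an artifact of old tissue would confuse the animal's age with its time in fixative. That concern belongs to brains kept in formalin for years. In those, GFAP can rise as Iba1, Nissl and NeuN fade, and ab177487 may stop labeling neurons that ab104224 still detects. Your rats all had one night of postfixation, so keep your antibodies and make the straightforward comparison.

Have a colleague code the slides, then photograph matching cortical regions with the same illumination and exposure. Measure background-subtracted optical density, along with the GFAP-positive area above one common threshold. Average the fields to get one value of each measure per rat. Compare the groups with Welch's t-test, showing all sixteen animals and the confidence interval. You need no fixation covariate.

If the measurements support your impression, present greater GFAP immunoreactivity with age. Claiming more astrocytes would require cell counts. Should you ever add long-stored brains, test your shortest and longest fixation times side by side, because reports of storage effects conflict, especially for GFAP.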